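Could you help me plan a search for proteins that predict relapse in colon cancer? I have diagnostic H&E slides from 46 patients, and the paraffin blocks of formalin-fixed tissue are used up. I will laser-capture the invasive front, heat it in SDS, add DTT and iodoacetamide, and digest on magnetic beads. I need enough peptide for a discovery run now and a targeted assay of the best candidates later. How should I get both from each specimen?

Having enough for both depends mostly on one change: wash the proteins on the beads before they meet DTT or iodoacetamide. Treating H&E lysate directly can leave you as little as a fifth of the usual peptide, whereas washing first brings it back to about normal. Eosin is the suspect, though that is unproven.

I would run this SP3 preparation as follows.

1. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8, omitting both reagents.
2. Clear the lysate and add 200 µg of beads per captured sample.
3. Add 2.5 volumes of acetonitrile and shake for 10 minutes.
4. Remove the liquid on a magnet. Wash twice in 70% ethanol and once in acetonitrile.
5. Resuspend in 80 µL of 50 mM ammonium bicarbonate and reduce with 10 mM DTT at 50 °C for 45 minutes.
6. Cool, then alkylate in the dark with 20 mM iodoacetamide at 22 °C for 45 minutes.
7. Digest overnight at 37 °C with trypsin at 1:50 enzyme to protein, followed by an equal dose for four hours.
8. To remove lingering SDS, add formic acid to 1% and then acetonitrile to 95%. Bind for 10 minutes, wash with acetonitrile and elute in 2% DMSO.

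Support for this comes only from human brain, so rehearse on expendable colon from several donors. Prepare matched stained and unstained sections in both orders, assay the peptides fluorometrically, and divide stained by unstained yield for equal tissue amounts. Washing first should put that ratio near one. Also compare missed cleavages and check that profiles group by donor rather than stain. Identification counts from equal peptide loads will not reveal a shortage.

Then process the patients, measure each eluate, and freeze the aliquot for your targeted assay before starting discovery.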